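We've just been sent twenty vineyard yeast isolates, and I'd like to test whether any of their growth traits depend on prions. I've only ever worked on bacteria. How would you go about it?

I'd start by curing each isolate and comparing its growth with the untreated parent. Most known yeast prions need the chaperone Hsp104, which guanidine inhibits. Streak to single colonies three times on YPD with 3 to 5 mM guanidine hydrochloride at 30°C, then once without it. Use an incubator, since curing needs cell division and these doses can stall growth at room temperature, at least in lab strains. Keep three independent lines per isolate, alongside lines passaged on plain YPD, and freeze the originals first. Include a [PSI+] ade1-14 lab strain, which turns from white to red when cured.

Compare growth curves without guanidine under relevant stresses, such as 10% ethanol, high sugar, sulfite, copper and 37°C. Guanidine also induces petites, respiratory mutants that can mimic curing, so discard lines that can't grow on glycerol.

Where independent cured lines all change alike, confirm by transiently expressing dominant negative Hsp104. Use a drug resistance marker, since wild isolates rarely have auxotrophies. The strongest follow-up is transferring the trait by cytoduction (mixing cytoplasm without nuclear fusion), though that takes some strain building. SDD-AGE, an agarose gel blot for amyloid, is easier if you have a candidate protein.

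A negative result won't exclude prions that are independent of Hsp104. One is [GAR+], which occurs in wine yeasts and can be screened for by growth on glycerol with 0.05% glucosamine.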